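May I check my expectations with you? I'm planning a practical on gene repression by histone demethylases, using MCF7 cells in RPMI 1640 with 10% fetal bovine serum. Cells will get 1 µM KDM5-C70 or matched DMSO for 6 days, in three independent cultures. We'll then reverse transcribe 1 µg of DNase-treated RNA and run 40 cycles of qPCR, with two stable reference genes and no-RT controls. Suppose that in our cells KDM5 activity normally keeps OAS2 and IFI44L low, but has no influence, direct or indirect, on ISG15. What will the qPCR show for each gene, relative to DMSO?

You should see OAS2 and IFI44L go up relative to DMSO, while ISG15 stays at about onefold.

KDM5 enzymes remove methyl groups from H3K4me3, a mark associated with active promoters. KDM5-C70 enters cells as an ester and is hydrolysed to the active inhibitor, which competes with 2-oxoglutarate at the catalytic site. If KDM5 activity is what holds those two genes down, inhibiting it relieves that repression, and six days gives both the chromatin and any downstream signalling time to respond. ISG15 often rises alongside other interferon-stimulated genes, but you have ruled out even an indirect influence of KDM5, so it has no reason to follow them here.

I do pause over whether six days of treatment could induce interferon genes through some other target, which might lift ISG15 as well. For that, the compound would have to inhibit related enzymes substantially or stress the cells enough to start an interferon response. But it favours KDM5 over the other demethylase families, and 1 µM is a modest dose in cells, where it has to compete with abundant 2-oxoglutarate. That makes a sizeable off-target response unlikely, and I wouldn't change the prediction for it. Any solvent effect is shared by your matched controls.

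On the instrument, then, OAS2 and IFI44L will cross the threshold earlier in treated samples, giving negative ΔΔCt values after normalization to your two reference genes. Each cycle gained is roughly a doubling, so a shift of two cycles would mean about fourfold induction. The actual size can't be predicted from your premise, and the two genes needn't rise equally. ISG15 should give a ΔΔCt near zero, within the scatter of your three cultures, and the no-RT wells should stay blank or amplify far later than the samples.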